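A geneticist sexing sheep from sequence data would naturally assume that human cutoffs apply, since females of both species carry two X chromosomes. Yet with one sheep reference genome, possibly because it is incomplete, relative X coverage runs low and typical ewes go unassigned. A borrowed rule makes new subjects seem more like its original ones than they are.

**Exercise.**

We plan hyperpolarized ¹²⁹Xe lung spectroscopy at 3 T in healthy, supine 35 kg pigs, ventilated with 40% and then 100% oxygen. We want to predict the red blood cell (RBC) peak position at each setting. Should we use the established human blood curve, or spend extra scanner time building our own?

**Solution.** The curve, like the cutoffs, was established in another species and carries that species' properties with it. The pigs correspond to the sheep, and peak position to X coverage. Because arterial hemoglobin is essentially saturated at both settings, the curve predicts almost no change.

The analogy only raises doubt, and the actual behavior has to be measured. In pigs the shift falls as oxygenation rises, opposite to human blood, and limited evidence suggests that it keeps falling beyond saturation. Expect about 208.8 ppm at 40% oxygen and 206.8 at 100%.

Build your own curve. Hold inflation constant, include intermediate oxygen levels in random order, and allow about 20 minutes at each. Confirm that the membrane peak stays near 197 ppm, and regress the RBC shift on arterial oxygen pressure measured just before each scan.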